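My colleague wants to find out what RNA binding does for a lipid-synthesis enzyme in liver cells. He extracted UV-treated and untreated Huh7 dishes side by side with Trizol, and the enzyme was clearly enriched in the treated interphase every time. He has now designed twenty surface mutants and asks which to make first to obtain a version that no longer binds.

Most people would mutate the basic patches first, but there may be no binding to disrupt. Crosslinked complexes bring extra free protein into the interphase, so separately extracted controls make nonbinders look reproducibly enriched.

He should postpone the mutants, label cells by SILAC, irradiate one population, and pool equal amounts before extraction, equalizing carryover. A bound-to-free ratio, (UV − control)/(2 × control), below 1 warrants distrust. He should then immunoblot equal aliquots with and without RNase, proceeding if digestion strengthens the enzyme's normal band. Otherwise, he first needs independent in-cell evidence.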